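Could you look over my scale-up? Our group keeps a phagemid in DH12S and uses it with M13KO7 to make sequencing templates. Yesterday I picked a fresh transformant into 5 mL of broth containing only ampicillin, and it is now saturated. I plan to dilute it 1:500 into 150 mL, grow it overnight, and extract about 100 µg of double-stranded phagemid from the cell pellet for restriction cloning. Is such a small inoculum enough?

When DH12S secretes single-stranded phagemid with M13KO7, yield depends on how many cells the helper initially infects. That is why those preparations are infected near OD600 0.6 and never expanded afterward. Experience varies between labs, so when you next make single strands, check the effect by running DNA from diluted and undiluted cultures side by side.

Today you are extracting double-stranded DNA from uninfected cells. The phagemid replicates as an ordinary plasmid and passes to daughter cells under selection, so more growth gives you more DNA. Your inoculum is enough.

Add 300 µL of starter to 150 mL of the medium your plasmid kit recommends, with ampicillin. Shake it in a roomy flask at 37 °C for 12–16 hours. Pellet the cells and carry out the standard alkaline lysis, using a column rated comfortably above the amount you need. Measure the concentration, confirm the construct with a diagnostic digest, and go on to your cloning.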